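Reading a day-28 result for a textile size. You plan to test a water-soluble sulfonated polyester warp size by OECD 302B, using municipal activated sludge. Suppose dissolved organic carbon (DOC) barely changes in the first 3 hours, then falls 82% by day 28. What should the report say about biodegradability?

That result shows removal only. Such a polyester can pass the 3-hour adsorption check and exceed 70% DOC removal while oxygen uptake shows only about a third biodegraded. DOC falls whenever carbon leaves solution, and an early check misses later losses.

Run 28 days in sealed pressure-sensor bottles with NaOH traps and ample headspace oxygen, measuring DOC and oxygen uptake in the same set. Divide blank-corrected uptake by the polymer's theoretical oxygen demand. Write "82% removal" for now, and report a biodegradation pass only when uptake reaches 60%.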